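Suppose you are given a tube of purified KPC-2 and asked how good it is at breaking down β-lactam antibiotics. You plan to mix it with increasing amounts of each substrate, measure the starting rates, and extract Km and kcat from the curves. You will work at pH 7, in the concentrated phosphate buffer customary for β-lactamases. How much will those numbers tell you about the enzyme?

They will describe an enzyme that is already inhibited. In 50 mM phosphate, the Km for cephalothin comes out at least three times higher than in dilute HEPES with salt. Ampicillin and imipenem Km values go up too.

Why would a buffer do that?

Phosphate behaves as a competitive inhibitor, with an apparent Ki of about 7 mM, so you need more substrate to reach half speed while kcat shows no consistent change. That much is known. It may sit in the pocket that holds the substrate's carboxylate, but that is only a possibility, and a more general buffer or salt effect could play a part.

You can test your own assay by repeating the curves, with replicates, from 10 to 100 mM buffer. Fix the pH, balance ionic strength with NaCl, and watch for a trend in either constant. Remember that HEPES also pushes Km up when concentrated. So begin with just 10 mM HEPES, plus 150 mM NaCl and 0.1 mg/mL BSA, at pH 7.0.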